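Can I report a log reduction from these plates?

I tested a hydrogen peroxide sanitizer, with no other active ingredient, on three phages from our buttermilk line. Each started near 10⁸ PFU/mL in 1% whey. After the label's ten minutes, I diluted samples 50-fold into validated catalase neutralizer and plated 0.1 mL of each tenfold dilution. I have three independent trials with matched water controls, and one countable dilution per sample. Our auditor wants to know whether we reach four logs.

Yes, the standard calculation suits your data.

A single countable dilution can mislead when the sanitizer makes surviving phages stick together, because a whole cluster then registers as one plaque. Polymeric biguanide (PHMB) is the main suspect, and titers that jump around between times or dilutions are the warning. Your only active ingredient is peroxide, which inactivates by oxidation and gives orderly survival curves. You have no reason to add a time course or microscopy.

1. Take the countable dilution for each treated sample and its water control, using your laboratory's normal counting range. Average any duplicate plates at that dilution.
2. Convert the counts using PFU/mL = plaques × 50 ÷ (0.1 × dilution). The 50 accounts for the transfer into neutralizer, and the dilution is the subsequent one, written as a fraction such as 0.01.
3. Work out log₁₀(control titer ÷ treated titer) within each trial. Using the matched control allows for losses caused by handling alone.
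4. Give the three log reductions for each phage, together with their mean and standard deviation. Keep the phages separate, because even close relatives can differ by several logs, and a pooled figure could hide a tolerant one.
5. Compare each phage's result with the requirement. Four logs means that the treated titer is no more than one ten-thousandth of the control. If your trials fall on both sides of that line, describe the result as borderline. Let the most tolerant phage decide the overall verdict.
6. State the concentration, temperature, contact time and whey load, and attach the neutralizer validation. Say that this was a suspension test, so the auditor knows what conditions the claim covers.

You can report those figures as inactivation, using the plates you already have.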